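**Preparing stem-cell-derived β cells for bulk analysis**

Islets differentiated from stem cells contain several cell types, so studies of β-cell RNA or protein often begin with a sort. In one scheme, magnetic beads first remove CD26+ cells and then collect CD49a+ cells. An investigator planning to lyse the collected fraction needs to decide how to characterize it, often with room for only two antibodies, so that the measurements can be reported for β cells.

Choose insulin and somatostatin. Separate, insulin-negative δ cells can be collected with the β cells, contributing roughly one cell in six. Panels that combine insulin with glucagon or SLC18A1 leave them unidentified, and their contents are then mistaken for β-cell products. The effect is established in one human embryonic line under one protocol. Results are not uniform across laboratories, so check locally and repeat after changing either line or protocol.

Stain sorted and unsorted samples for both hormones and nuclei, with a control that omits primary antibodies. Count cells positive only for somatostatin among several hundred nuclei. Examine aggregates closely, as adjacent δ and β cells can mimic a double-positive cell.

When neither sample shows somatostatin, verify the staining. When δ cells are evident initially but rare after sorting, the customary panel will serve. When enough remain to influence the assay, state their frequency, describe the fraction as β-enriched and co-stain important proteins with each hormone before assigning them to β cells.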